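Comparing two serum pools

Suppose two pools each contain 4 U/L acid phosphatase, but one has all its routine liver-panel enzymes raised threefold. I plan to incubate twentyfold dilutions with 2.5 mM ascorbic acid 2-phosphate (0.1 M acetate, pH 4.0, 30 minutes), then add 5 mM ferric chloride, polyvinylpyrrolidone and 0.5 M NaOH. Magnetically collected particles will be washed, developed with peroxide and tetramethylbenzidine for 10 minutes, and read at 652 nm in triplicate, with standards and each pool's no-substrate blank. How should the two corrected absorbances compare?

Acid phosphatase removes the phosphate from ascorbic acid 2-phosphate, and the ascorbate released reduces some Fe(III) to Fe(II). Sodium hydroxide then coprecipitates the two forms of iron as magnetite, which catalyses the oxidation of tetramethylbenzidine by peroxide. The corrected absorbance therefore follows the amount of substrate hydrolysed during the incubation at pH 4.0.

The one liver-panel enzyme that could also cleave this substrate is alkaline phosphatase, since the aminotransferases and γ-glutamyltransferase are not phosphatases. A threefold rise might take it from roughly 100 to 300 U/L, which looks large beside 4 U/L. However, those units are measured near pH 10. At pH 4.0 the enzyme is about six pH units below its optimum, its catalytic zinc is poorly retained, and it is essentially inactive. Serum diluted twentyfold cannot appreciably shift the pH of 0.1 M acetate. Nor does the hydroxide provide a useful second incubation, because it takes the mixture rapidly to strongly alkaline, denaturing conditions while precipitating the iron.

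Reducing substances already present in either serum are accounted for by that pool's no-substrate blank, and soluble serum components are washed away before colour development.

The two corrected absorbances should be the same within replicate error. Each corresponds to 0.2 U/L acid phosphatase in the dilution, or 4 U/L in the original pool.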